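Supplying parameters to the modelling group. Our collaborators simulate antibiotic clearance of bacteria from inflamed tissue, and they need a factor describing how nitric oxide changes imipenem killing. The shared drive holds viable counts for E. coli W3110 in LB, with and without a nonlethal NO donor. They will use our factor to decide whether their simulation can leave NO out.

These counts come from richly fed cells, which apparently maintain proton motive force by other routes when NO inhibits respiration. Killing then continues, so the factor may wrongly suggest that NO never matters.

1. Collect paired data from exponential cells grown and treated in LB and in minimal salts with 0.4% glucose. Match doses, aeration and density to isolate the medium's influence, which can be large.
2. Run untreated, donor, drug and combination tubes, confirming that the drug kills well and the donor does not kill. Otherwise the factor is uninterpretable.
3. Test nonlethal CCCP, near 50 µM, with and without drug, to establish that uncoupling protects.
4. Assess depolarization after 15 minutes of NO using 1 µM DiSC3(5) in buffer with matching amino acids or glucose. Untreated and depolarized references show how large any fluorescence increase is.
5. Send one labelled factor per medium: log10(combination survival / drug survival), where survival is final over initial CFU. Ask for simulations with both, since neither medium reproduces tissue.
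6. Attach growth curves, because growth arrest remains a possible explanation.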